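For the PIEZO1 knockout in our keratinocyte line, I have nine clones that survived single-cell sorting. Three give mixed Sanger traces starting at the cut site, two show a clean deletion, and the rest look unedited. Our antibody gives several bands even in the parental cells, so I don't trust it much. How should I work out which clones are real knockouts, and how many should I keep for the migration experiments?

Call knockouts by sequencing every allele and confirming loss of the Yoda1 response, and aim to keep three. You can skip the antibody.

1. Run the five edited clones' traces through ICE or TIDE against the parental trace. Mixed traces often mean different indels on different alleles, so these may be good knockouts. Look for frameshifts only, with no wild-type or in-frame allele.
2. Check that the two clean deletions shift the frame. A clean trace can also hide an allele that lost a primer site, so try a PCR spanning a few kilobases, or copy-number qPCR.
3. Resolve ambiguous clones by amplicon sequencing. More than two alleles could mean extra chromosome copies, common in keratinocyte lines, or a mixed clone needing resorting.
4. Image calcium with 5 to 10 µM Yoda1, alongside parental cells and vehicle, finishing with ATP or ionomycin to show the cells can respond. Drop clones with a residual Yoda1 response. Poke recordings can settle borderline cases.

For migration, use two or three of the unedited clones as controls, once they pass the Yoda1 test, plus the parental line. Clones differ considerably in motility, so analyse each separately and check growth rates, which can confound scratch assays. Freeze early vials now.

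If only one or two knockouts pass, support them with a rescue or a knockout pool made with a second guide.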